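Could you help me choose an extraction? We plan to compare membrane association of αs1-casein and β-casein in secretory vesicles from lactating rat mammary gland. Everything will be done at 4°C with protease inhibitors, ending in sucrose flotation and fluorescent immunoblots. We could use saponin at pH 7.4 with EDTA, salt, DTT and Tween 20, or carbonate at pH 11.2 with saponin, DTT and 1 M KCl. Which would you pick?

People usually fret about caseins being degraded, but your cold handling and inhibitors address that. I'd think instead about how much unattached protein begins right beside the structure you're isolating. A purification can't distinguish a true partner from a neighbour it never removed. People selecting antibodies on cultured cells run into this when clones stuck to the matrix around the cells are harvested as cell binders.

Your vesicles are crowded with casein micelles, and any remnant will add to the apparent bound pool. You could conclude that both caseins associate with the membrane, and lose the very difference you're after.

Pick the first option. Despite those additives, carbonate leaves luminal protein that can float, possibly because aggregates persist or vesicles trap it. The neutral mixture dissociates micelles and clears the contents better, although the evidence is qualitative.

Make it with 25 mM HEPES-KOH, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.1% saponin and 0.3% Tween 20. Extract 100 µg in 250 µl for 30 minutes before pelleting, washing and floating. Of your two caseins, only αs1 should remain detectable. Don't raise the Tween, since 1% strips off some of that bound αs1-casein.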